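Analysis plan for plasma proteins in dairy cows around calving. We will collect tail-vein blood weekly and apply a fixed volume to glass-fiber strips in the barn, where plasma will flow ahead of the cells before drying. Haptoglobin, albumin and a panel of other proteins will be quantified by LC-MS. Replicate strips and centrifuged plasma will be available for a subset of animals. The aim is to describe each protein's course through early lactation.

The analytical sample will be a single full-width segment lying 5 to 20 mm past the red-cell front, entirely within plasma. We will exclude the nearer membrane because its protein yield per area can approach double that of the rest. Even extracting it together with our segment could raise estimates by about a fifth, and inconsistent inclusion could resemble a weekly change.

This window has a narrow evidence base and may not transfer to cattle. We will therefore first profile triplicate strips from at least two cows in 5 mm increments, without normalization, and move the window if recovery levels off elsewhere. Segment area will be converted to volume with a factor calibrated against centrifuged plasma.

Where replicates show offsets common to all proteins, responses will be scaled by the ratio of mean total protein across strips to the individual strip's total protein. Unscaled time courses will also be reported, because total protein can truly change around calving. Each target must show a replicate coefficient of variation below 20%, and its strip-to-liquid ratio will be reviewed across several cows.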